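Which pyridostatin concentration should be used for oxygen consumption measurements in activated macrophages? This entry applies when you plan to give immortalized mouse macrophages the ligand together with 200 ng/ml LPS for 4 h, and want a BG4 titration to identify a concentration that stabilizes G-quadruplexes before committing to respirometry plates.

Titrate staining without LPS, and test survival with it. Co-treatment eliminates the BG4 increase in one line of this type, so a stimulated titration can miss active doses. That line tolerates 100 µM alone for 4 h but suffers toxicity above 25 µM at your LPS concentration.

Begin with 25 µM versus matched vehicle for 4 h. Stain LPS-containing partners too, and report them even if flat. A response restricted to resting cells demonstrates activity without explaining respiration changes. Select a concentration that brightens unstimulated nuclei and leaves co-treated cells viable.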